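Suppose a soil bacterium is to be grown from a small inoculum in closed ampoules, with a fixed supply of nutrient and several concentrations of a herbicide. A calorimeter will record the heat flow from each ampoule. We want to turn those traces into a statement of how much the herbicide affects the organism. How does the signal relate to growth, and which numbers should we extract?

Start with one growth phase limited by one nutrient.

1. Let each unit of new biomass release heat q. Cumulative heat is then H = q(X − X0), where X is biomass and X0 is the inoculum. For a small inoculum, H ≈ qX.

2. Heat flow is P = dH/dt. With specific growth rate r, this becomes P = rH. Plotting P against H therefore gives the early growth rate as the initial slope.

3. Describe nutrient dependence by r = r0·S/(S + K), where r0 is the maximal rate, S is the nutrient concentration and K is its half-saturation value.

4. At constant yield, the remaining nutrient is proportional to the heat still to come. Write cS = H0 − H, with c a constant and H0 the extrapolated heat at exhaustion. Define Hf = cK, so larger Hf means lower apparent affinity.

5. Substitution gives P = r0·H·(H0 − H)/(H0 − H + Hf).

6. When H is small, the slope reduces to r0·H0/(H0 + Hf).

That slope has two blind spots. A rise in r0 can cancel a rise in Hf, and the slope contains nothing about any subsequent phase. In one *Lactococcus lactis* strain, uranyl leaves early growth nearly intact while lowering the second peak and moving it to lower cumulative heat. Whether the herbicide acts similarly has to be measured.

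So record until heat flow is near baseline, subtract cell-free herbicide blanks, and overlay P against H for replicated doses and vehicle controls. Keep the time plots, because eliminating time hides lag.

If you fit, treat each phase separately, omit transitions and late tails, and give all three parameters. They describe the curve, and opposing shifts do not demonstrate that cells compensate. Fitting has not been shown to beat reporting peak height and position. Whichever summary you choose, compare every phase with the control before judging the herbicide.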